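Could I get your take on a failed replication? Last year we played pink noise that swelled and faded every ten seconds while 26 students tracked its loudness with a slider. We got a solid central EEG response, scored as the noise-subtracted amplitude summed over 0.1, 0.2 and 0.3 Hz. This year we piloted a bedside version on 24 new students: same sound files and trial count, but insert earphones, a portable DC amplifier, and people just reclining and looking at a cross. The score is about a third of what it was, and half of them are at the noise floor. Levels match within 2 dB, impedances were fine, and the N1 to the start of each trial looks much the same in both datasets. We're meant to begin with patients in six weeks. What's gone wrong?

My best bet is the missing slider. Continuous rating can add peaks at 0.2 and 0.3 Hz, while sound this slow may produce little at 0.1 Hz, so last year's sum may have mostly measured the task. The onset N1 is largely automatic, so it can look normal regardless.

1. Compare the recordings today at each frequency separately, using identical channels, reference and filters. A loss mainly at the harmonics points to rating. High-pass at 0.01 Hz, since a default 0.1 Hz filter can halve your fundamental. Higher noise in neighboring bins suggests drift or sweat, which a cool room and ten minutes of settling should reduce.

2. Remove brief responses to each swell, which can mimic an oscillation. Smooth each trial (s0) with a 0.5-second moving mean (s1), then a 2-second median and a Gaussian of 1-second full width at half maximum (s2). Score s0 − s1 + s2 at 0.1 Hz alone.

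3. Run six to eight people on the bedside rig in counterbalanced blocks of passive listening, slider tracking and silently counting occasional deeper swells. Recovery with both tasks points to attention, while recovery only with the slider points to rating or movement. Keep only harmonics that persist without rating.

4. Check for drowsiness: fading alpha, slow eye movements and weaker late trials. If you find them, raise the backrest and add breaks.

If the slider doesn't restore the response, record a few people on both rigs. If nothing reliable survives without it, don't use this as an auditory measure in patients. Pilot a 40 Hz steady-state response now, though it measures different processing.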